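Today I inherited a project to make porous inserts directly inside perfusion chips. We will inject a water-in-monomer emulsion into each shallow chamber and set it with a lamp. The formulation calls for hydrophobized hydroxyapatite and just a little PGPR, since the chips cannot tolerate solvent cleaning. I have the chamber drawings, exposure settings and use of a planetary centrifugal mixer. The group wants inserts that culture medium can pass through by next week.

A rushed batch could pass for a success, white and evenly cured, while blocking every chamber with closed pores. That is the risk if I add this little PGPR after all the water, probably because too little gets through the particle shells. Including it from the beginning could cost me the emulsion altogether. Both problems arise before curing, so using a lamp does not remove them.

I will use the planetary mixer to disperse particles and photoinitiator in the monomers. Since it may fail at emulsification, I will then switch to a slow reciprocating shaker and a foil-wrapped vial. I will divide the water into three aliquots and work in the first two separately. Next comes the PGPR, thinned with an equal weight of reserved monomer. Only then will I shake in the last aliquot, inject and illuminate.

The supporting evidence comes from one redox-cured system, and findings elsewhere are inconsistent. Before using any chips, I will compare early, intermediate and final addition at one dose, watching for separation and imaging broken pieces for openings between pores.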